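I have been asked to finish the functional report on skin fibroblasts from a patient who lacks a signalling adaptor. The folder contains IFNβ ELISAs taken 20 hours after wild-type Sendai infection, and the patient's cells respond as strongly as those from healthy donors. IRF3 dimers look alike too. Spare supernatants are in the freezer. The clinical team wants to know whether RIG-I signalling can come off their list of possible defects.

I cannot cross it off yet. Wild-type Sendai can drive normal interferon despite a missing contributor, and IRF3 can dimerise while other branches fail. The evidence comes from one adaptor in mouse fibroblasts, so I must check directly whether it applies here.

What I need most is different stimuli. I will run established C- or V-deficient Sendai strains, which lack interferon antagonists, beside wild-type virus at matched doses and times. I will add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which carries no viral proteins.

Meanwhile, I can thaw those supernatants for IL-6 and follow any shortfall with IκBα transcripts to confirm an NF-κB defect. For IRF7, I want phosphorylation, IFNα transcripts and secreted IFNα, including early samples, since a late transcript reading could mislead me.

If something drops, I will restore the adaptor, retest with the stimulus that exposed it, and compare control of viral replication. Today's report will say that IFNβ was normal with this virus, dose and time, and that a RIG-I signalling defect remains possible.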